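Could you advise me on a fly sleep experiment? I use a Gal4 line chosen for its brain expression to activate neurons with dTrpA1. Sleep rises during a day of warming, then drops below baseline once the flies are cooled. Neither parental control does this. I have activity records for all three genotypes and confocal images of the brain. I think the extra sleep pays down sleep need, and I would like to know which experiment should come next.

Most people would add video and arousal tests first. You will need those to establish sleep, but they cannot locate the responsible cells. Your driver may also label the ventral nerve cord, and cord neurons could produce the drop while brain neurons produce the sleep.

Start by repeating with and without tsh-Gal80, which blocks Gal4 in the cord, including both parental controls in each background. Confirm with identically imaged GFP that the cord goes dark and your target stays labelled. If the target expresses tsh, this approach will not work.

Run all groups together, with your original sex and lighting, through baseline at 22°C, 24 hours at 29°C and a full recovery day. For each phase separately, subtract the controls' change from baseline from the experimental change, then test whether Gal80 alters that effect.

Comparable induction without the drop means the drop needs tsh-expressing cells and should not be called rebound. Weaker induction could simply shrink a true rebound. If both phases survive, homeostasis remains possible, and if neither does, you cannot credit the brain target alone. Evidence for this split comes from a single driver, so yours could go either way.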